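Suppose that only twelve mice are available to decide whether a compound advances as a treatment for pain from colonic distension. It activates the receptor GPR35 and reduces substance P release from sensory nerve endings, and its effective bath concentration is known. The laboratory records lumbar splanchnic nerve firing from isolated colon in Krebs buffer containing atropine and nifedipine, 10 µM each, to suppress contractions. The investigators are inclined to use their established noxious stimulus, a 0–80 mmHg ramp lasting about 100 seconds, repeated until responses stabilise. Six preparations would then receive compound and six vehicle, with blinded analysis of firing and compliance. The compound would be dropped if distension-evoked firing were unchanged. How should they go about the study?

Dropping the compound on unchanged firing makes sense only if the response being measured depends on something it can alter. A ramp to 80 mmHg certainly recruits nociceptors, but stretch opens mechanosensitive channels in their endings directly. Substance P mainly amplifies that response when it is released during irritation or inflammation. In healthy colon, distended repeatedly until firing settles, there may be little such amplification left to remove. The compound could then suppress release very well and leave the ramp response untouched. Six more preparations of the same kind would not fix that.

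Do the blockers also hide its action? Atropine and nifedipine remove contractions, so any benefit through reduced spasm will be missed. However, peptide release can be driven by calcium entering through TRPA1 and N-type channels, which nifedipine largely spares, and substance P can excite afferents through NK1 receptors. A neural route remains available, and contractions would confound it, so I would keep both drugs. A change in wall stiffness could mimic analgesia, but the compliance measurement covers that.

Six per group will detect only a large effect, roughly 1.8 standard deviations with the usual power. Expressing each preparation against its own stable baseline removes much of the variation between nerves, which makes this tolerable, provided the stimulus gives the compound something substantial to inhibit.

I think there is a serious risk that the standard protocol would discard a useful compound, so I would use the twelve mice to test sensitised distension. After the ramps stabilise, apply compound or vehicle and record another ramp. Then give every preparation a TRPA1 agonist to release substance P, repeat the ramp, and make the increase in firing the blinded primary outcome. Check that the vehicle group really becomes sensitised, and assay the bath fluid to confirm that the challenge released substance P. Only if both hold, and firing is still unaffected, should the compound be dropped.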